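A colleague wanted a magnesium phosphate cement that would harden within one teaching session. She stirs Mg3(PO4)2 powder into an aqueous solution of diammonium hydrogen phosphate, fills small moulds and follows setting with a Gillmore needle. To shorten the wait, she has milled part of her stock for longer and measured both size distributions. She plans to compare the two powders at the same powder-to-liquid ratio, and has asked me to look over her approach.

Milling finer is the natural first move when a cement sets too slowly, and here it is sensible. Smaller particles expose more surface, so they generally dissolve and react sooner.

I would hesitate if this were a water-free glycerol paste, which sets only as water enters from its surroundings. Fine powder appears to obstruct that entry, and can replace struvite with the less hydrated dittmarite without improving conversion. However, she stirs her powder into an aqueous solution. Water is distributed among the particles before the moulds are filled, so setting does not depend on its passage through a hardened skin. That reason for keeping the powder coarse does not apply.

She should go ahead as planned, holding solution concentration, temperature and mixing time constant and timing several specimens of each powder. She should also check that the finer powder wets evenly and leaves students enough time to fill their moulds. If it sets too quickly, an intermediate milling time is the next thing to try.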